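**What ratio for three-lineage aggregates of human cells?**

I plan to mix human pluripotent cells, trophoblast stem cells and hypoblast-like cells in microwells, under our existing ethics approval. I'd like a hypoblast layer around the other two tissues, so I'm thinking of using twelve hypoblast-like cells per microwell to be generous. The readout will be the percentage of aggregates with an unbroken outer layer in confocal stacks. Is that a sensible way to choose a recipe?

**Best answer:** Your readout would give full marks to a layer enclosing only the pluripotent cells. With mouse cells, excess extraembryonic endoderm (XEN) can wrap the embryonic stem (ES) cluster and keep trophoblast stem (TS) cells from touching it. That can happen at around ten XEN cells per structure, although the threshold is unsettled. Results differ between labs even in mouse, so treat it as something to check for in your human lines.

The mouse starting recipe is four to five XEN, five to six ES and about fourteen TS cells per microwell. It isn't validated for human cells, but gives you somewhere to begin.

Compare five and ten hypoblast-like cells, leaving the other two inputs fixed. Stain all three lineages with markers validated in human cells, early and again after the layer forms. Score about 100 aggregates per dose in three repeats, recording trophoblast exclusion, layer completeness and correct form, meaning two touching compartments inside one layer.

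Choose the dose that most reliably gives correct form, and take the lower one if they tie.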